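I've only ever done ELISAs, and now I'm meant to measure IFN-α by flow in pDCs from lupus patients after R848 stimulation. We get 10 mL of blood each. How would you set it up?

I'd use fresh PBMCs and a five-hour stimulation, with brefeldin A trapping IFN-α inside the cells. Expect 10 million PBMCs or fewer, with pDCs often below 0.2% in lupus.

1. Collect into heparin and isolate PBMCs within four hours.
2. Put 2 million cells per tube in 0.5 mL RPMI with 10% FBS, one unstimulated and one with 1 µg/mL R848.
3. Incubate at 37°C, adding 5 µg/mL brefeldin A to both after one hour, since adding it immediately can blunt the response.
4. Apply fixable viability dye and Fc block, then stain for lineage (CD3, CD14, CD19, CD56), HLA-DR, CD123 and CD303.
5. Fix for 20 minutes, then stain with PE anti-IFN-α (LT27:295 works well) for 30 minutes. Use saponin buffer for this stain and its washes.
6. Acquire everything, aiming for at least 500 pDCs. Gate live, single, lineage-negative, HLA-DR-positive cells carrying CD123 and CD303, allowing for CD303 dimming with activation. Set positivity using the unstimulated tube.

Practise on healthy blood first with your flow core, who can help with single-stain compensation controls, and include a healthy donor each run. Record hydroxychloroquine and steroid doses, as both can reduce responses.

If yields are poor, stimulate whole blood and lyse the red cells afterwards. A spare well without brefeldin A gives you an ELISA cross-check.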